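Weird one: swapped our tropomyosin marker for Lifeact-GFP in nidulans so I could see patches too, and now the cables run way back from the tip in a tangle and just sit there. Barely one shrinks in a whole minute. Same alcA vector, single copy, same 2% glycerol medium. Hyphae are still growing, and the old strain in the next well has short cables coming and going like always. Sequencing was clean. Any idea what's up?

Lifeact is most likely stabilising the cables. At high levels it slows both growth and disassembly, possibly by competing with cofilin and other actin-binding proteins, giving long, static tangles. Even single-copy alcA on glycerol makes too much Lifeact, although that level suits tropomyosin.

Turn expression down first. Replace the glycerol with 2% threonine plus 0.01% glucose. Threonine induces alcA, but the trace of glucose holds expression below the glycerol level. Grow from spores overnight at 28°C so existing protein doesn't mask the effect, and image in the same medium. Measure the glucose carefully, as 0.1% leaves almost no signal and threonine alone gives tangles and swollen tips. The best level may differ in your wells, so try a few around 0.01% and take the dimmest with trackable cables.

Film the old strain alongside, still in glycerol because it shows no clear cables in the mixture, and compare cable length, shrinkage events and tip growth rate. If turnover returns as the signal dims, you have your answer, though cables may stay somewhat longer. Check a couple of independent transformants too, in case this one is an oddity.

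If no condition gives both normal dynamics and enough signal, move Lifeact to a weaker promoter. Alternatively, keep tropomyosin for cables and add a red patch marker, such as fimbrin or AbpA tagged at its own locus. I'd choose that if cable dynamics are your main readout, as it also separates the two structures by colour.

Don't use the current movies for normal cable lifetimes, since hyphae can keep growing despite disturbed actin turnover.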